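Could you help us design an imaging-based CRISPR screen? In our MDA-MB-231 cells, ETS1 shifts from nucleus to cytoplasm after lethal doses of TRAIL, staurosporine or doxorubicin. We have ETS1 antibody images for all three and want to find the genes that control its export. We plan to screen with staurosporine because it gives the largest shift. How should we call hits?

Settle the stimulus first. The largest shift could be entirely nonspecific, in which case your hits might simply be genes whose loss delays death.

Stain ETS1 alongside its paralog ETS2 under all three drugs, with matched labeling and time points before rupture. Check that ETS2 starts out nuclear, and use an unrelated soluble nuclear protein if it shares the suspected regulation. Avoid histones and lamins, which can remain in leaky nuclei.

For each protein, divide background-subtracted integrated cytoplasmic intensity by the cytoplasmic plus nuclear total. Compare changes with the spread among untreated replicates, and confirm by endogenous fractionation.

Screen with a drug that moves ETS1 while sparing the comparator, even if its effect is smaller. Selectivity with TRAIL would not establish it for staurosporine. If every drug moves both proteins, you do not yet have an assay for ETS1-specific export.

Keep both stains and a death readout in the screen. Call candidates by reduced ETS1 shift relative to nontargeting guides, flag those that also delay death, and validate with independent guides.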